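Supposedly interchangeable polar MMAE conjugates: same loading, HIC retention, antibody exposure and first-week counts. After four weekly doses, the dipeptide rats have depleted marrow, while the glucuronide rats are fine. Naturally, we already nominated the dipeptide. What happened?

My best bet is that the dipeptide releases more MMAE in the marrow. Matching polarity and antibody exposure doesn't match cleavage. Dipeptides such as val-cit can be cut extracellularly by neutrophil proteases, including elastase, while glucuronides mainly need uptake and lysosomal beta-glucuronidase. A modest excess of injury could leave first-week counts intact, then outrun recovery with weekly dosing.

Next is a difference in circulating payload. Total antibody PK misses both linker cleavage and deconjugation, and rat carboxylesterase can attack some dipeptides, though less than in mice. Also check the retained dosing material for free drug and aggregates, in case it deteriorated over the month.

Start with conjugated and free MMAE in banked plasma. Then compare marrow MMAE about 24 and 72 hours after dosing, and incubate both conjugates with neutrophil elastase, with and without an inhibitor. More marrow payload at similar plasma levels supports local release, which calls for a different cleavage trigger. Faster plasma loss calls for stabilizing the linker or attachment, and degraded stock calls for a fresh lot.

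I'd reopen the nomination and advance the glucuronide alongside it, confirming equal efficacy, since it might simply release less drug everywhere. Before abandoning the dipeptide, test your intended clinical schedule. Dosing every three weeks may allow enough recovery to keep it viable.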